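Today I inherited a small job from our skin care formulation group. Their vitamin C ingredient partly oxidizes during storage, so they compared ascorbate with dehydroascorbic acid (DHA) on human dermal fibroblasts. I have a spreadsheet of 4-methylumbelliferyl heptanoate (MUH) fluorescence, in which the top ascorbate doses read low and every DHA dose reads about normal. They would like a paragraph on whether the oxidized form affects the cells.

My first instinct is to double-check the low readings, but the normal ones carry the conclusion. MUH tells me how much esterase activity a well holds, and fewer cells with more activity each could give the same total. Whatever the cause, DHA can reduce glioblastoma cell protein by up to half or so while MUH scarcely shifts. Ascorbate registers properly in those cells, so verifying it here would settle nothing about DHA.

That knowledge has a narrow base, and I cannot assume it holds for fibroblasts. I need sulforhodamine B (SRB) protein staining on the wells I read for MUH, backed by counts.

1. I will find a density that keeps untreated wells linear in both assays, then seed one plate for 24 hours and another for 48, leaving blanks. I will image companion wells for counting, starting before dosing.
2. After a PBS wash, I will add MUH at 100 µg/mL in medium without serum or phenol red, allow up to an hour at 37 °C, and read with 355 nm excitation and 460 nm emission.
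3. Right away, I will wash twice in cold PBS and fix with 10% trichloroacetic acid at 4 °C for 30 minutes. Four water rinses and drying follow.
4. I will stain with 0.4% SRB in 1% acetic acid for 10–30 minutes, rinse in 1% acetic acid, dry, and dissolve in 10 mM Tris base. My reading is absorbance at 520 nm less that at 620 nm.
5. I will tabulate 100 × (treated − blank) / (untreated − blank) for both assays at each dose.

If only MUH stays level, my paragraph will follow SRB and the counts, and I will mention killing only with support from a dead-cell stain. If MUH tracks the counts, the group can keep using it under these conditions. Today I can tell them only that this assay saw no change and could have missed one.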